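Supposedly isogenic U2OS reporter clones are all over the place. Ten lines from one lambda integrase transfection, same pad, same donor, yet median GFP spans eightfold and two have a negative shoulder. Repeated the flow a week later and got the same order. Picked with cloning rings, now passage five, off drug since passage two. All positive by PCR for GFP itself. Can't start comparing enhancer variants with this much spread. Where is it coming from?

My best bet is that the clones differ in donor copy number or location. The reproducible ranking suggests heritable differences, and GFP PCR can't distinguish correct targeting from random or additional insertions. The negative shoulders probably reflect mixed colonies from ring picking, or silencing off drug.

Run both junction PCRs and an empty-pad PCR on all ten, then measure GFP copies by ddPCR or qPCR. Use two reference loci, since U2OS is aneuploid. Keep single-copy clones with both junctions.

For the shoulders, sort and genotype the negative cells. Missing donor suggests a mixture, so reclone by single-cell sorting. Intact donor suggests silencing, so return to an early vial and maintain selection.

If verified clones still vary, reclone the pad parent and compare enhancers in three independent selected pools per variant, which averages out clonal differences.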